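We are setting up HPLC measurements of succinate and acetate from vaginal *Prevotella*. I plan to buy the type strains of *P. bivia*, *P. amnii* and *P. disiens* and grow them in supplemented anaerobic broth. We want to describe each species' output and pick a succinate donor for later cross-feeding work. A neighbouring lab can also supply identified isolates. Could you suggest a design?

Most people would run one type strain per species and put the species name over each chromatogram. That assumes the rest of the species behaves alike. The assumption fails for formate in *Gardnerella vaginalis*, where UPII 315-A secretes it and the type strain, ATCC 14018, shows none. I cannot tell you that *Prevotella* has a similar split, but it is easy to look.

Borrow several independent isolates per species and include a documented producer of each acid. Grow everything in triplicate in your intended broth, anaerobically at 37°C, taking 48 h as a starting point. Record OD600, quantify both acids in filtered supernatants against standards, and subtract incubated sterile broth. A missing peak means something only if the test strain and control grew well and the control produced that acid.

Present each isolate separately, and describe a species as variable wherever its isolates disagree. Then choose as your donor a stock that releases ample succinate in your own medium, even if that means passing over the type strain.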